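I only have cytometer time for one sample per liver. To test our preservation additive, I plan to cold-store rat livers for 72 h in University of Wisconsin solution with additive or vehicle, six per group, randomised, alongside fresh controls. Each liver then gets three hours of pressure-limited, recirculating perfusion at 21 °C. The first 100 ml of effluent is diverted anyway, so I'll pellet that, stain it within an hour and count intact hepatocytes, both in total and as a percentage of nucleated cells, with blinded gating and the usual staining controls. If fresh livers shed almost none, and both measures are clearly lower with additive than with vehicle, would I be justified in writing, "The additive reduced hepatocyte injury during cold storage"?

The claim depends on shed hepatocytes being a faithful index of injured ones. Randomisation, blinded gating and prompt staining deal with the main handling biases, and the total count guards against a percentage that falls merely because more leukocytes or endothelial cells wash out. Sampling the first effluent also limits the contribution of reperfusion injury.

Counting shed cells works, however, only when injury loosens them, they remain intact, and the perfusate carries them out. Those steps must operate similarly in both groups. Seventy-two hours is severe storage for a rat liver, so substantial damage to the sinusoidal lining, uneven perfusion and hepatocyte rupture are all plausible. Collecting a fixed volume equalises the amount of washing, but under a pressure limit it does not ensure that the same regions are washed. Hepatocytes are large and could be preferentially trapped, which would lower both their number and their percentage.

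Detachment and survival raise a similar difficulty. An additive that preserved the sinusoidal lining or matrix attachments could keep equally injured hepatocytes in place. One that made them more fragile could turn countable cells into debris. Either would produce the hoped-for result, and agreement between the two measures would offer little protection because they share a numerator. Fresh livers do not resolve this, since they show that storage causes shedding without showing that less shedding means less injury among badly damaged organs.

What would separate these readings is a marker that does not require a whole cell to leave the liver. Ruptured hepatocytes release alanine aminotransferase (ALT), which needs no cytometer time and will be in the supernatant left after pelleting. Later perfusate would also capture enzyme from regions that reopen slowly.

On the counts alone, I would accept only "The additive reduced hepatocyte shedding after cold storage." Keep the design, but measure ALT release per gram of liver in both the first effluent and the final perfusate, and make the injury claim if that falls too.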